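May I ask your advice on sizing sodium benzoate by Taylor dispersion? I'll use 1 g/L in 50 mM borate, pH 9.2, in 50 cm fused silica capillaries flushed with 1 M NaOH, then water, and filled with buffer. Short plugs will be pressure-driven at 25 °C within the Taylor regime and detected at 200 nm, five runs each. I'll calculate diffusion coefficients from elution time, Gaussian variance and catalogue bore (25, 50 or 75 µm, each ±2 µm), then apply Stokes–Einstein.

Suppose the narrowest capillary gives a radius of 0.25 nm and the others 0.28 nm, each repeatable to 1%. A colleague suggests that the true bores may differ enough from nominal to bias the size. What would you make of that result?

I would not read that as a real size difference. The bore tolerance alone could explain it, and I'd provisionally favour about 0.28 nm.

Let me put numbers on that. You calculate D = a²t/(24σ²), where a is the capillary radius, t the elution time and σ² the temporal variance. Stokes–Einstein makes molecular radius inversely proportional to D, so your reported size is the true size multiplied by (true bore/nominal bore)². An error of 2 µm therefore means roughly 16% in size at 25 µm, 8% at 50 µm and 5% at 75 µm.

Your ratio is 0.25/0.28, or about 0.89, and its square root is 0.945. The narrow capillary would only need to be about 23.6 µm across, which is comfortably within specification. The 1% repeatability cannot reveal this, since all five runs share the same bore error.

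Could adsorption be responsible instead? At pH 9.2 both benzoate and silica are negatively charged, and sticking would broaden the peak and increase the apparent size, which is the wrong direction.

I'd measure the actual bores on cleanly cleaved ends with a calibrated microscope, or run a standard of known diffusion coefficient through each capillary, and then recalculate. If the narrow one is near 23.6 µm and the others are near nominal, the discrepancy disappears. Until then, even the 0.28 nm carries roughly 5% uncertainty from the bore.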